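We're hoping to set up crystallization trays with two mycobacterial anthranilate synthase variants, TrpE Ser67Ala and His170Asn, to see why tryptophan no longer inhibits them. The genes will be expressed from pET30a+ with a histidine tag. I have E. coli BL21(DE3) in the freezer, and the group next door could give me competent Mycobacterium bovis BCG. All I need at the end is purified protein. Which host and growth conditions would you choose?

Most people would reach for BL21(DE3) and induce with IPTG, and that is the right choice for you.

These alleles do cause trouble in one setting. When they sit behind the always-on hsp60 promoter of the shuttle vector pMV262, cloning in E. coli DH5α consistently fails, although the wild-type gene clones. Someone who needs those plasmids in BCG should electroporate the ligations directly into it.

Your genes will be in pET30a+, where expression is inducible, and that vector in BL21(DE3) works for producing both proteins. Since crystallization calls for no mycobacterial strain, you can decline your neighbours' offer.

Transform BL21(DE3) with each plasmid and select on kanamycin. Grow cultures to mid-log phase, cool them to 20°C, add IPTG to 0.02 mM, and continue shaking for 16 hours at that temperature. Harvest and lyse the cells, capture the tagged protein on nickel resin, and polish it by size exclusion as you would for any crystallization sample. Go ahead and book the cooled shaker.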